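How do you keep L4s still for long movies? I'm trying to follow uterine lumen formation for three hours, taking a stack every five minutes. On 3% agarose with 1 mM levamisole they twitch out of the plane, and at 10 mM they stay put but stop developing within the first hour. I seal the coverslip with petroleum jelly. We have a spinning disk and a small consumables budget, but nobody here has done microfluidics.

I'd let the pad do more of the holding. Try 5% agarose in M9 with 1 to 2 µl of 0.1 µm polystyrene beads, keeping levamisole at 1 mM. Let the worms relax in the drug for ten minutes before mounting. If they still move, go toward 7 to 10% agarose, watching that compression doesn't distort the lumen. Another cheap option is 0.1% tricaine with 0.01% levamisole on a 5% pad.

The 10 mM dose is the likeliest cause of arrest, but a complete seal can also limit oxygen. Leave small gaps in the jelly, mount only a few well-fed worms, and carry over just a trace of bacteria. Keep the stage near 20°C.

Light is the other suspect. Start with low power, exposures of 50 to 100 ms and 1 µm steps, adding a few microns at each end to allow for drift. Keep an identical slide unimaged. If only that one develops, cut the light, and if both stall, reduce the drug, compression or sealing.

Record several animals per session and use vulval progression against plate-grown siblings as your health check. If three hours remains unreliable, overlapping 90-minute movies from staged animals will cover the process without microfluidics.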